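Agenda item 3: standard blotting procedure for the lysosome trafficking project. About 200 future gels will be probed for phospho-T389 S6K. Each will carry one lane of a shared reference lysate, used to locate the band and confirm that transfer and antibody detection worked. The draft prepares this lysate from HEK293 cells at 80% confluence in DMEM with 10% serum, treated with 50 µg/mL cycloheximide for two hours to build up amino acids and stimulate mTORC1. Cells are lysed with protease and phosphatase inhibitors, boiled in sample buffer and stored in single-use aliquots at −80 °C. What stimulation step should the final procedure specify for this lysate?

The reference lane must supply a clear phospho-T389 band at the correct position. It is not a quantitative calibrator, so neither maximal nor physiological stimulation is required.

At 80% confluence in DMEM with 10% serum, HEK293 cells already have the growth factor and nutrient inputs needed for mTORC1 activity. Cycloheximide stops amino acid consumption by translation, raising intracellular pools, and allows the short-lived inhibitor REDD1 to decay. Both effects favor T389 phosphorylation. Synthesis of S6K also stops, but the protein is stable enough that little is lost in two hours. That exposure is also too brief for substantial death and detachment, so little signal should leave with the discarded medium.

At harvest, the phosphate becomes vulnerable to phosphatases and the protein to proteases. The inhibitors cover this interval, and boiling in sample buffer ends it. Phosphothreonine tolerates brief boiling and storage at −80 °C, while single-use aliquots remove repeated thawing. Residual cycloheximide has nothing to act on in a denatured sample and never contacts the experimental cells.

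On the gel, highly phosphorylated S6K migrates slightly more slowly than the unstimulated protein, but the phosphorylated forms are precisely those being located. The p85 isoform may also appear and is well separated from p70. Any effect of cycloheximide on lysosome trafficking is irrelevant, because no biological comparison rests on this lane. Finally, 200 lanes at about 20 µg each require 4 mg of protein, which a few large dishes can provide as one batch.

The final procedure should specify the stimulation as drafted: 50 µg/mL cycloheximide for two hours, applied to HEK293 cells at 80% confluence in DMEM with 10% serum. This can be expected with high confidence to give a suitable reference band.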